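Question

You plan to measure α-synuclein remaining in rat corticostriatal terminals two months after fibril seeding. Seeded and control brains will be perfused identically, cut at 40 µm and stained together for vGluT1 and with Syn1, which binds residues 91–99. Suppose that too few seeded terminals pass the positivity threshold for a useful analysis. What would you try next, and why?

Model answer

Uneven fixation is an unlikely culprit, because both groups are processed alike.

Detection here rests on one short stretch of a protein that is assembling into larger structures. Whenever a binding site becomes buried, abundant material can seem scarce. Some histidine-tagged proteins, for example, flow straight through the nickel column meant to catch them, possibly because the tag is tucked away.

The Syn1 epitope lies at the edge of the fibril core, so seeded terminals may be scored as empty while holding protein. This is a plausible explanation in mice and remains a suspicion in rats.

I would therefore test the apparent depletion with an antibody to a distant, C-terminal epitope, such as residues 130–140. I would stain adjacent sections from every animal, outline terminals using vGluT1 alone and fix each antibody's threshold from its own negative control. Percent intensity loss would be my main measure, since positive counts can differ sharply between antibodies. Dimming with both would support real depletion, and extra loss with Syn1 would be reported as possible masking.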